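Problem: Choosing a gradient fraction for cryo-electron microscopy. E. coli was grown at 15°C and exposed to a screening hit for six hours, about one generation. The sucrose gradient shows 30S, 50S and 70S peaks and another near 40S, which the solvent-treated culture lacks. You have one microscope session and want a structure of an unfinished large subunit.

First repeat the treatment with [14C]-uridine added alongside the compound, sampling at five minutes, one hour and six hours beside solvent and vancomycin controls. Position cannot identify your particle, because a generation in vancomycin at 15°C can also yield a 40S peak, possibly through lysis. Evidence for this is limited, so inspect your own control. Treat a peak that only appears late as possible damage. Book the microscope once you have a fraction that appears early, carries assembly factors such as DeaD, and passes its label into mature ribosomes after drug washout and an unlabeled chase.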